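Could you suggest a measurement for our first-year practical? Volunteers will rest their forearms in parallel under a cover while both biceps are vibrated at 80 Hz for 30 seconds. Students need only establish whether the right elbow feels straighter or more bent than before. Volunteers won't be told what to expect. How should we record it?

Suggestion is the usual concern in class, but your volunteers won't have been given the answer.

You are stimulating two aligned limbs and asking about one, which can matter because the brain probably judges each partly against the other. With parallel forearms, vibrating the second biceps reduces the extension illusion by about 2–3°, even when people answer with a pointer. Turning that arm outward largely prevents this.

To mislead your students, though, the reduction would have to erase or reverse the illusion. They need only its direction, and about four fifths of it survives.

Keep the arms parallel and use an ordinary pointer on a protractor, moved by a classmate on the volunteer's instructions. Take one reading beforehand and another at 30 seconds, with vibration continuing. A lower angle above horizontal means that the elbow feels straighter.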